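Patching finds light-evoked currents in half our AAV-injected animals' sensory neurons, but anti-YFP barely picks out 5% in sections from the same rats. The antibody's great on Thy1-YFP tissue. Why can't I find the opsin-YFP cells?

Most likely the cells are expressing opsin below your staining threshold. Patching can detect very modest numbers of channels, and opsin-YFP is spread thinly in the membrane, with much of it exported along axons. Thy1-YFP is an abundant cytoplasmic protein, so it shows that the antibody works but says little about sensitivity. In ganglia, a faint rim is also easily mistaken for satellite glia or lost in autofluorescence.

I'd count by RNAscope against YFP or WPRE, if your construct has it, which labels somata however little protein stays there. An eGFP probe detects YFP unless it's recoded. Check RNA quality with a positive-control probe, costain neurons, and call them positive above the mean plus two standard deviations of negative-control probe sections. If the virus is Cre-dependent, measure leak in injected Cre-negative rats. Undercounting may vary by construct, so immunostain neighbouring sections to compare. Keep patching as your evidence of function.

If you need to see the protein, try tyramide amplification. Quench peroxidase, titrate the primary from about 1:1000 to 1:10,000, and use an HRP secondary with a far-red tyramide for 5 to 10 minutes. Run uninjected rat ganglia alongside to set the cutoff, and look for rims in thin confocal sections with a neuronal counterstain. Check the dorsal roots, dorsal horn and peripheral nerve too, as labelled fibres can be much more obvious than somata.

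Processing is the next suspect, since long fixation and strong detergent can both reduce membrane protein staining. Try one to two hours of post-fixation in 4% PFA, and compare 0.1% Triton with saponin. You do need some permeabilisation, because the YFP is normally on the cytoplasmic side.

The two percentages may also describe different populations. Half is an overestimate if you patch by fluorescence or favour a cell size that your serotype prefers. Dissociation selects cells too, and expression can rise in culture. Compare the same ganglion levels and size classes, and patch some cells blind.

The quickest way to separate these is to record on a gridded coverslip, then fix and stain it. Responders that stay negative mean poor sensitivity. If they stain well and about half their neighbours do too, look at section processing or culture effects. If few neighbours stain, it's selection at the rig.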